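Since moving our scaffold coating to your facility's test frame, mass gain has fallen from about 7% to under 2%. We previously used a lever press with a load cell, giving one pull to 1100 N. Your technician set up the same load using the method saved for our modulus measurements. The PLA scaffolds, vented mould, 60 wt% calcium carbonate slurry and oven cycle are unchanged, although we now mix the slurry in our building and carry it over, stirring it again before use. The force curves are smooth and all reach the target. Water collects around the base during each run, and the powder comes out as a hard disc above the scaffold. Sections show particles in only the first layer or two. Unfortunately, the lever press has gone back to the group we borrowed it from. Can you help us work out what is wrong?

The likeliest cause is loading speed. Modulus methods typically run near 1 mm/min, whereas a lever pull takes about a second. Slow pressing probably lets water drain away before the slurry enters the pores, leaving a filter cake that carries your 1100 N.

Ask for a separate displacement-controlled method without slow preloading, and try spares at 100 and 200 mm/min, holding that speed right up to the target force. Force can overshoot at speed, so start with a lower target, a travel limit and ample load cell capacity. Press immediately after filling. A shrinking disc and recovering mass gain would confirm that speed was the problem.

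If the disc persists, compare slurry mixed beside the frame, since clumps can survive restirring, and check that the mould seats tightly. If the frame is too slow, an inexpensive arbor press with a load cell would reproduce your original stroke.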